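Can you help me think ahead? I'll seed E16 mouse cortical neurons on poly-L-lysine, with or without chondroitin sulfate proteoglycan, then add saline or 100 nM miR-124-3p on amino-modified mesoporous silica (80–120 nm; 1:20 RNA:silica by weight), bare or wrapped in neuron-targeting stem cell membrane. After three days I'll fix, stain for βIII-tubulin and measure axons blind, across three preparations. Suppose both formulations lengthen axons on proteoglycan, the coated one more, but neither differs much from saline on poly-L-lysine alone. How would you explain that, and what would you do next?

My first thought is that the two substrates set different limits on growth. On poly-L-lysine, embryonic neurons already extend axons well and have plenty of their own miR-124. Proteoglycan imposes a brake, partly through RhoA and ROCK, leaving room for extra miR-124 to help.

Could particle toxicity distort that comparison? A 100 nM duplex is roughly 1.4 μg/mL of RNA, giving about 28 μg/mL of silica, a moderate and generally tolerated dose. To mimic rescue, the particles would have to kill a substantial share of short-axoned neurons selectively on proteoglycan. General injury should instead shorten axons, including on poly-L-lysine, where they are unchanged. I find this unlikely, and neuron counts from the existing images would check it.

I also wonder about the carrier, since positively charged silica could mask the negatively charged sulfate chains. If that dominated, though, I would expect the bare particles to work best, because wrapping covers their amines. The observed order favours delivery, although saline alone cannot exclude a contribution from the membrane itself.

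My reading is that miR-124 delivery partly relieves proteoglycan inhibition, with little to add where growth is already near its maximum, and that the coating probably improves neuronal uptake. Next I would test the treatment-by-substrate interaction directly and repeat with scrambled RNA in both bare and coated particles, which I expect to resemble saline. I would compare uptake of labelled RNA and repression of a miR-124 reporter or a target such as RhoG, expecting both to be greater with the coating. If those hold, I would measure RhoA activity and move to axon crossing at a proteoglycan border or regrowth after axotomy.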